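Read hastily, mass spectra of trypanosomes fed carbon-13 acetate say that the parasites make no fatty acids from it. They do, but the new molecules are probably lost among abundant unlabelled ones, partly scavenged from serum. Any pooled measurement can understate what one fraction has done, including measurements made in our imaging facility.

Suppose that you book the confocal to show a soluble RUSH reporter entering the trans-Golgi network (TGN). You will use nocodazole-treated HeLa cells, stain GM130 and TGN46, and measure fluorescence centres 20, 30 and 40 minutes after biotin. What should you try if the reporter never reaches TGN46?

A centre pools every molecule in the stack. Cargo in the TGN corresponds to the labelled lipid, and cis cargo, probably replenished from the ER, to the unlabelled stock. Together they read as trans-Golgi, inviting a mistaken claim of bypass. A more sensitive label helps with lipids, but here it would brighten both pools.

Your apparently stalled cargo may already be gathering in the TGN. Not every lab sees this, so test it. Rebook for a chase of at least 60 minutes, allowing the ER to drain. Bring us 30-minute samples for immunogold counts of each cisterna and the TGN. Alongside these, insert a site for the TGN protease furin and blot cells and medium to see whether only cleaved reporter is secreted.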